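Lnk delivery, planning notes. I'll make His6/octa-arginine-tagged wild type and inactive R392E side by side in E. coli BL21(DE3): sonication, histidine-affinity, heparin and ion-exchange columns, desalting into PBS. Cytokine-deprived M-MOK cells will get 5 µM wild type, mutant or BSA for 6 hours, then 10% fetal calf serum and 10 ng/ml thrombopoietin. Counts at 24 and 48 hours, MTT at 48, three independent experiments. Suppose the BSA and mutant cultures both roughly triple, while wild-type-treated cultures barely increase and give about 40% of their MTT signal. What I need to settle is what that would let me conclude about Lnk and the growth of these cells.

Lnk leaves the sonicated bacteria alongside endotoxin and host proteins. Three columns remove most of these, and desalting removes imidazole and excess salt, although some endotoxin could cling to the arginine tag. R392E, however, has the same tag and follows the same route. Contamination would have to nearly halt growth in one preparation while doing nothing in its parallel twin, which is unlikely when the mutant matches BSA.

In culture, some protein will remain on the surface, be trapped in endosomes or be degraded. Those losses would weaken an effect, and any membrane damage from octa-arginine should be shared by the mutant. The fraction reaching the cytosol can engage phosphotyrosine targets only if its SH2 domain is intact.

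Finally, MTT could fall through altered metabolism alone, but the counts agree with it: barely growing against tripling predicts roughly 35–40% of the control signal.

The result would show that delivered Lnk inhibits net M-MOK growth in serum and thrombopoietin, in a manner requiring a functional SH2 domain. Dampened Mpl–JAK2 signalling is the likeliest mechanism. Confirming that pathway, and distinguishing arrest from death, would take phosphorylation, cell-cycle and apoptosis measurements.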